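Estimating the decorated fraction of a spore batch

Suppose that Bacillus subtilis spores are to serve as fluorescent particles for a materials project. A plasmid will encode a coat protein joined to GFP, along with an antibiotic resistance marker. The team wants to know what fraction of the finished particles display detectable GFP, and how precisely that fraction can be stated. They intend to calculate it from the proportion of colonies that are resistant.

Begin with how each observation arises. A resistant colony comes from a viable spore carrying the marker. A fluorescent surface comes from protein made in the mother cell and assembled around that spore. These are different events.

1. Let r be the fraction of spores carrying the marker. Estimate it by plating without antibiotic and patching colonies onto selective plates. This assumes that colony-forming spores represent those seen under the microscope.

2. Let a be the probability that a marker-carrying spore is labeled, and b the probability for a spore without the marker. The labeled fraction is then p = ra + (1 − r)b.

3. Assume for simplicity that b is negligible. Then p = ra, so using resistance as the answer amounts to assuming that a = 1.

4. That assumption fails for plasmid-borne CotY and ExsY exosporium fusions in Bacillus anthracis Sterne. Some spores stay dark, often many in bench experience, even with r near one. The cause is unknown. For a B. subtilis coat protein, this is a reason to check.

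5. Measure p directly. Select n spores, a few hundred, in brightfield so that fluorescence cannot influence selection. If k are fluorescent against an untagged control, p = k/n.

6. Treating spores as independent, k has variance np(1 − p), so p has standard error sqrt(p(1 − p)/n). Repeat with independent preparations to capture batch variation.

7. Subtract the sensitive fraction from the dark fraction in the same batch: (1 − p) − (1 − r) = r(1 − a). This is the darkness that marker loss cannot explain.

Nearly complete labeling justifies keeping the plasmid, and matching dark and sensitive fractions call for better plasmid maintenance. A clear excess of dark spores calls for one chromosomal copy at a neutral site, with its native promoter and ribosome binding site, followed by a recount of the dimmer spores. The team should report k/n as its decorated fraction.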